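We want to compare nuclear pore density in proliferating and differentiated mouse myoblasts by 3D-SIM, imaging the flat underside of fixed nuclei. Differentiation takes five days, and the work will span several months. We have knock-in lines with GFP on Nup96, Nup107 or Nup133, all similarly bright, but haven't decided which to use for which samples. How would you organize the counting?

With three labels available for one structure, it would be easy to use whichever line is ready. Yet a count made through one component may not match a count made through another. If the choice of label follows the sample type, that mismatch looks like a property of the samples.

Fission yeast gives grounds for concern: its 3D-SIM pore counts vary reproducibly with the tagged nucleoporin, and neither brightness nor subcomplex accounts for it. The cause is unknown, and your mouse lines may or may not behave alike. If they do, you could report a gain or loss on differentiation that came from changing lines.

Choose one line for both states. Stagger the cultures so that every differentiated sample is fixed and imaged with proliferating cells of that line, selecting G1 cells as the reference. Check spot detection by eye, then lock the settings. Divide each density by the control mean from its own experiment, and report those ratios across independent replicates.

Should you bring in a second line, first measure its proliferating baseline repeatedly beside the first, which should show whether they disagree. Then repeat the differentiation in that line and compare ratio with ratio.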